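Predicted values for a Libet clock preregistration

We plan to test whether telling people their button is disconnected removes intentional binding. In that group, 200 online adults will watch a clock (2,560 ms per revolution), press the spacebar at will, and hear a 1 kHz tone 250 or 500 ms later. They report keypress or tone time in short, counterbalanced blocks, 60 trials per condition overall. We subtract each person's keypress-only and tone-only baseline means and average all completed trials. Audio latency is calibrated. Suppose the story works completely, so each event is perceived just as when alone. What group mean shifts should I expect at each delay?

If perception is unchanged, the perceptual shift is zero, so the question is whether your averages faithfully track perception. Constant biases, such as reading the hand slightly ahead or having a slow keyboard, appear in both baseline and combined trials and subtract out. Audio latency is calibrated, so that should contribute little either.

Random guessing is also fairly harmless. Provided errors are wrapped around the true time of the requested event, uniform guesses average to zero, and both delays sit well within the half revolution of 1,280 ms. Guessing mostly adds noise, which 200 participants will absorb.

Reporting the wrong event behaves differently. With short blocks and changing instructions, unsupervised participants will sometimes give the tone time when asked for the keypress, or the reverse. A mistaken keypress report is late by the whole delay, and a mistaken tone report is early by the whole delay. Baseline trials contain only one event, so subtraction cannot remove this. Counterbalancing does not cancel it, and averaging every completed trial retains it. Both errors point in exactly the direction of intentional binding.

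The expected shift is approximately the proportion of confused trials multiplied by the delay. At an illustrative 4%, keypress reports move 10 ms later and tone reports 10 ms earlier at 250 ms, and each moves 20 ms at 500 ms. That gives apparent total binding of 20 and 40 ms, which your sample could well detect even though the story worked perfectly.

I would preregister small shifts toward the other event, about +10 and −10 ms at the short delay and +20 and −20 ms at the long one, stating the assumed confusion rate. I am fairly sure of the signs and the doubling, much less so of the size. As one precaution, preregister a mixture analysis that allows a cluster of reports at the other event's time, and predict zero shift for the main cluster.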